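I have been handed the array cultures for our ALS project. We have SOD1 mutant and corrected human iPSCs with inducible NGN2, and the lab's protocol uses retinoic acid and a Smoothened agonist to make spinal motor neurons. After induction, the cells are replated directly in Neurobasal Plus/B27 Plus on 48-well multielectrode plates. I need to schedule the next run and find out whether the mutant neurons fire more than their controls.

The intended cells are spinal motor neurons, which settles my one question about the medium. Young NGN2 neurons still read regional cues, and meeting Plus at replating nudges them posteriorly, with more HOXA1 and less TBR1. Retinoids in the supplement are suspected, though unconfirmed. If I wanted forebrain cells, I would finish four to six days of patterning before doxycycline, then use Neurobasal with retinoid-free B27 for a week before Plus.

My target is already posterior, and we add retinoic acid deliberately. There is no forebrain identity to protect, so I will plate directly in Plus as usual.

1. I will run our established spinal patterning and doxycycline induction unchanged, handling both genotypes side by side.
2. I will coat the electrodes with PEI and spot 30,000 cells per well in dilute Matrigel. Each plate will carry both genotypes, so that plate differences cannot pass for a mutation effect.
3. The cells will go into Neurobasal Plus/B27 Plus with our normal maturation additives, doxycycline and 10 µM Y-27632.
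4. I will keep our usual early feeds and treatment for dividing cells, then exchange half the medium every four to five days.
5. At two weeks, I will stain sister wells for ISL1 and HB9. This is our ordinary check that both lines made motor neurons in similar proportions.
6. I will record weekly from the second week through about the seventh, always at the same interval after feeding. I will also note clumping, detachment and the number of active electrodes, since these can distort firing rates.
7. I will repeat the run in independent differentiations and compare mutant with corrected firing within each, counting differentiations as my replicates.

The existing protocol suits the question, so I can book the recorder and thaw the cells.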